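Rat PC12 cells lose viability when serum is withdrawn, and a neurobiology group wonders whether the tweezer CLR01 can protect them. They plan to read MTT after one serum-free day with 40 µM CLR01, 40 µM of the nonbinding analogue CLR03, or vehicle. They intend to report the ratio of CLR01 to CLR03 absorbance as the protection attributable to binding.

At 40 µM, CLR03 exceeds the roughly 17 µM above which it can harm serum-starved human fibroblasts that tolerate CLR01. That evidence is slim and may not transfer to PC12 cells.

If CLR01 multiplies vehicle absorbance by r and CLR03 by v, their ratio is r/v. Control toxicity makes v less than 1, suggesting protection even when r equals 1.

Therefore, titrate each compound using MTT and nuclear counts. Match doses only where both retain 90% of vehicle values. Judge higher CLR01 doses against vehicle, leaving their binding dependence unclaimed.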